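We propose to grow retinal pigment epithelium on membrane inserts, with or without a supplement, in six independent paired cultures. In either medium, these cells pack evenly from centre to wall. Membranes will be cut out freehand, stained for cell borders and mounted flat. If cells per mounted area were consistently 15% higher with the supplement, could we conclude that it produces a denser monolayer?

Review: Many would ask whether the replicates are merely sister wells, but the six cultures are independent. I looked harder at the freehand cut, which leaves a variable border behind. Such a loss skews an average when the abandoned part differs from the retained part. In retinal flat mounts it does, because ganglion cells thin out towards the edge, and the most trimmed specimens look densest.

That error needs density to vary with position, and your monolayers are even throughout. Cutting away a tenth of the membrane removes a tenth of the cells, leaving their ratio unchanged, whichever group loses more.

The conclusion would therefore be sound. Count the cells on each piece, divide by that piece's own area, and compare the six pairs as proposed.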